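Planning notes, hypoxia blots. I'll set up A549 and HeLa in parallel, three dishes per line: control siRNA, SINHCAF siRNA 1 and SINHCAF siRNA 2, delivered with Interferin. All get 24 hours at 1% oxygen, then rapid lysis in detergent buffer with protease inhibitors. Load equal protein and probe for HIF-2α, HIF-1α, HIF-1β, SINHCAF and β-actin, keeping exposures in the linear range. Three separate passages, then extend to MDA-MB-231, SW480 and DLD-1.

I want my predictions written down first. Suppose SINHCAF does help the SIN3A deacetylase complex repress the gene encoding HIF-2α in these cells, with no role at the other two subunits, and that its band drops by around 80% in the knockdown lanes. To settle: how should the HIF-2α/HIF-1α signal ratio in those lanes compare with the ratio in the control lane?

Under the stated premise, removing about 80% of SINHCAF should relieve repression of EPAS1, the gene encoding HIF-2α. At 1% oxygen, degradation of the protein is slowed, so additional transcript should yield additional protein. HIF-1α and HIF-1β receive no such direct boost.

One possible complication is feedback. Over 24 hours, extra HIF-2α could induce more PHD2 or PHD3 and so lower HIF-1α indirectly. That might temper the HIF-2α increase, but a fall in HIF-1α would push the ratio in the same direction. Erasing the effect would require HIF-1α to rise as much as HIF-2α, and nothing in the premise suggests that.

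Reoxygenation at harvest is another concern, because both subunits decay within minutes in air, and not necessarily at equal rates. It would take a consistent handling difference between control and knockdown dishes to obscure the result, which is unlikely with rapid lysis. The two antibodies also differ in sensitivity, so the raw ratio is not a molar ratio. With linear signals and the compared lanes on the same blot, that factor cancels on normalising to the control lane.

The HIF-2α/HIF-1α ratio should therefore be higher with both SINHCAF siRNAs than with control siRNA, in both A549 and HeLa. The HIF-2α band should strengthen while HIF-1α, HIF-1β and actin stay roughly level. With each line's control ratio set to 1, the knockdown ratios should exceed 1 by about the fold increase in HIF-2α. The size of that increase cannot be derived from the knockdown efficiency, so 80% depletion does not imply a fivefold rise.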